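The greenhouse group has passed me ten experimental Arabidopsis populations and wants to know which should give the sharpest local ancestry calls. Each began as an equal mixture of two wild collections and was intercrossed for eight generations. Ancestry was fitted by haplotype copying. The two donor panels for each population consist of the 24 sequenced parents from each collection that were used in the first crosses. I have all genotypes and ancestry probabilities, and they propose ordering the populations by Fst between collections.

My first question is whether the model can actually see the divergence that Fst measures. It sometimes cannot when the sources are lost and must be represented by present-day relatives. If those relatives are about equally close to both sources, even very different sources are hard to separate. In that setting I would measure the contrast among donor panels before reading anything into source Fst.

Here, though, the panels are the parents of the crosses. Every ancestral haplotype is in the donor set, under the right label. The populations also have the same number of generations, starting proportions and panel sizes. These are the conditions in which more divergence should bring better calls, so I will follow the group's proposal.

1. I will take source genotypes directly from the parents. Nothing needs reconstructing from assigned segments.

2. I will estimate Weir–Cockerham Fst for each pair of collections, using the number of parents called at each site. I will total the numerators and the denominators across sites and then divide.

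3. I will order the populations from highest to lowest Fst.

4. Beside each, I will report expected accuracy. For haploid ancestry probabilities X at G positions, this is approximately [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G]. These plants are diploid, so I will set X = X₁ + X₂ and add 2ΣX₁X₂ to the denominator. I will label it as an expectation under the model, since it is not measured against known tracts.

5. I will read the table in the ordinary way. Accuracy should broadly rise with Fst, although populations with similar values may swap places. Blurry calls in a population with low Fst would most simply mean that its parents resemble each other.

The group will get that table, with the most divergent crosses recommended first.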